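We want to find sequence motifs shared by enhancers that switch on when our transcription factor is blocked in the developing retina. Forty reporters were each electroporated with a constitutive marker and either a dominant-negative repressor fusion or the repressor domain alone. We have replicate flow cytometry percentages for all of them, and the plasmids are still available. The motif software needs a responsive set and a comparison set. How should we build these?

A responsive set containing every significant increase could yield motifs of merely active enhancers. Such fusions can lift unrelated reporters about 2- to 4-fold, which enhancerless controls can miss.

Model each fusion-to-control fold change as F = B × S, where B is background and S is the specific response. An unrelated cell type's enhancer, outside the factor's control, has S ≈ 1 and therefore measures B. Run one alongside your candidates under both effectors, since B's size is uncertain. Then S = F(candidate)/F(reference). Count significant risers as responsive only when S clearly exceeds 1 in two independent experiments.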